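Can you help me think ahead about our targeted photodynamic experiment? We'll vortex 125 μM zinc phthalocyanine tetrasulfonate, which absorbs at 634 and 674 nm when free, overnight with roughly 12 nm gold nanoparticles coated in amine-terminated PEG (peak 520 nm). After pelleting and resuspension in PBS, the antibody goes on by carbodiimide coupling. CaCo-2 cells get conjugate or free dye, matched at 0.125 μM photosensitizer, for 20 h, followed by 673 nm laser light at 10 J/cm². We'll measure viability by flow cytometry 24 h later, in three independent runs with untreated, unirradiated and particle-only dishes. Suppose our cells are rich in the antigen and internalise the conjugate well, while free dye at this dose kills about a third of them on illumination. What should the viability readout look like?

Let's anchor on the free dye. It kills about a third, so we know this dose and light are sufficient to act, with room to see an improvement. The tetrasulfonate is highly charged and enters cells rather poorly, so efficient antibody-mediated uptake should put more of it inside.

Could attachment move its absorption away from our laser? We would need a shift of tens of nanometres, or extensive stacking, to lose most of the excitation. The anionic dye should associate with the amine-bearing PEG, leaving its ring system intact, and such binding usually shifts the band by only a few nanometres. The gold peak at 520 nm is far away, and PEG limits the direct contact that quenches most strongly. Some stacking or quenching is possible, but it would have to cancel the whole uptake gain to change our ranking, which seems unlikely.

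We could also lose dye during pelleting and coupling. Provided we match 0.125 μM using the finished conjugate, that costs us yield without lowering the dose. Its spectrum will also let us confirm the band near 674 nm.

So we should expect the lowest viability with illuminated conjugate. If untreated cells are around 90 to 95% viable, illuminated free dye should give about 60 to 65%, and the conjugate should fall clearly below that, perhaps 30 to 50% as a rough estimate. Unirradiated and particle-only dishes should stay near the untreated level. We should collect floating cells too, so that the dead ones reach the cytometer.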